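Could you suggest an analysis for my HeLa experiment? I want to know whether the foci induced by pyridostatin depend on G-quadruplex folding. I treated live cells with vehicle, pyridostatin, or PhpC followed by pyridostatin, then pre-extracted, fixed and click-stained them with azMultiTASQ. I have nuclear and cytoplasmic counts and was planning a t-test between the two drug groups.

Repeat with a PhpC-only group, and measure pyridostatin's effect over each background. With this staining, PhpC itself can raise counts, especially in the cytoplasm, so your two drug groups could match despite real suppression.

For each experiment and compartment, use mean counts to calculate R = (combination/PhpC)/(pyridostatin/vehicle). Test log R across experiments. Suppression requires a clear rise with pyridostatin alone and R below one. Because higher baselines shrink ratios, also check that pyridostatin adds fewer foci over PhpC than over vehicle, without crowding capping the count. Evidence for the baseline rise is limited, so report your own PhpC/vehicle ratio.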